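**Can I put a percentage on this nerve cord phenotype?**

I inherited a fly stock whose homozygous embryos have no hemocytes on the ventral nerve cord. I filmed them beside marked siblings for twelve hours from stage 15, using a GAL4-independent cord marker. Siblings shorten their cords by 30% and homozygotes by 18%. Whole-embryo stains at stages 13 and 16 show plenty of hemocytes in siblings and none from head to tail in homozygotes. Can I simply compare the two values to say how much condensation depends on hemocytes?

**Best answer**

Yes, the ordinary comparison is right here.

A bare cord misleads when the hemocytes are alive somewhere else. Dominant-negative Rac, for example, strands them in the head, where they continue to deposit collagen IV. Such embryos can develop herniated guts and deformed cords, and they condense less than embryos with no hemocytes, which exaggerates the requirement. Your stains cover the head and find no cells either before or during condensation. There is no stranded population to cause that problem, so go ahead as follows.

1. Report the whole-embryo counts at both stages, with the siblings showing that the stain worked. If you have a collagen IV reagent, documenting reduced signal on the cord is a useful addition.

2. Look through each movie for gut herniation and cord kinks or breaks, as you would before any length analysis. Give their frequencies and analyze any affected embryos separately.

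3. Track the tail of the cord every few minutes, along with total length. Compare genotypes at matched ages over the first three hours or so, when shortening is fast and runs from tail to head, and over the following nine, when it is slower and symmetric.

4. For each embryo, calculate S = (initial length − final length)/initial length, and average within each genotype.

5. Calculate the proportion lost as 1 − S(homozygotes)/S(siblings). Your values give 1 − 0.18/0.30 = 0.40. Include the number of embryos and an uncertainty interval.

You can say that about 40% of normal shortening is lost in these hemocyte-free embryos. Keep the claim about the cells as a whole. They also clear corpses, among other jobs, so the figure does not tell you how much is due to their collagen alone.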